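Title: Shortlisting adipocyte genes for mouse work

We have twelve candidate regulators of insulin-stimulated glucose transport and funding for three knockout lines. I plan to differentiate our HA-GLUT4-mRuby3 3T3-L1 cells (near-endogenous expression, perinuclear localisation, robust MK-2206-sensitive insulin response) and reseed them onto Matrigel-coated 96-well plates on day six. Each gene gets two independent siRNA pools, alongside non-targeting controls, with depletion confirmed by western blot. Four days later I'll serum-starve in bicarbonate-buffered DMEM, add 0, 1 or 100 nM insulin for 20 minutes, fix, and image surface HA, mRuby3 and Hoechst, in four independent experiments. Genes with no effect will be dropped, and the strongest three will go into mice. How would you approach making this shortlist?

Dropping a gene is the least recoverable decision here, so the main issue is what a negative result would mean. Failed depletion is covered by western blotting, and two independent pools reduce the risk of off-target hits. Knockdown after day six limits effects on differentiation. The 1 nM dose can reveal altered sensitivity that 100 nM would conceal, and bicarbonate buffering is appropriate provided incubations take place under CO₂, as is usual.

Reporter overexpression could saturate sorting machinery and mask phenotypes. Near-endogenous expression, perinuclear localisation and an Akt-dependent response make gross mislocalisation unlikely, and support its use for measuring trafficking. They do not establish that it responds to every perturbation as native GLUT4 does.

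More importantly, the candidates are proposed regulators of glucose transport, whereas the assay measures the surface delivery of a tagged transgene. A reporter driven by a heterologous promoter will not follow changes in transcription of the native gene, and dividing surface HA by mRuby3 cancels changes in reporter abundance. A knockdown could therefore halve endogenous GLUT4 and substantially reduce uptake while leaving the imaging result normal. Effects on transporter activity would also be missed. Even the reporter's own transport capacity could soften an uptake defect in this line. Such genes might give strong mouse phenotypes, yet would be discarded before any later experiment could expose the mistake.

The screen should go ahead with one addition: before dropping or ranking genes, measure 2-deoxyglucose uptake for all twelve knockdowns in parental 3T3-L1 adipocytes, using the same siRNA pools and insulin doses. Choose the three mainly on uptake effects shared by both pools, use the imaging to identify which act through trafficking, and drop genes as inactive only when both assays are negative. The reporter is very likely to find strong trafficking regulators, but there is a moderate risk that it alone would produce the wrong shortlist.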